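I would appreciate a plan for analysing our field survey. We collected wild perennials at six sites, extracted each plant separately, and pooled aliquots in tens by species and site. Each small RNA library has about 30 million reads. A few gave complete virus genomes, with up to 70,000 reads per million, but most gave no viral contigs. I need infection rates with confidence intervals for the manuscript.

Most of your table would rest on libraries without viral contigs, and those can come from heavily infected pools. Plants produce viral small RNAs through silencing, so the yield varies with the host's response as well as the amount of virus. A tenth of your best signal is therefore no guide to what one infected plant would give elsewhere.

1. Assemble a candidate list from all your contigs and previous local records, and map each library against it.
2. Assay every pool for every candidate by RT-PCR, however empty its library looked. This step matters most.
3. Match the primers to your assembled variants, run positive and negative controls, sequence the amplicons, and re-extract unexpected positives.
4. Return to the separate extracts for each RT-PCR-positive pool. Your rate is the number positive over the number tested, with a binomial interval.

If bench work is impossible, report strong pools as containing at least one infected plant and the rest as undetected by sequencing, with numbers unknown. Miss rates are too poorly established to apply a correction factor.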